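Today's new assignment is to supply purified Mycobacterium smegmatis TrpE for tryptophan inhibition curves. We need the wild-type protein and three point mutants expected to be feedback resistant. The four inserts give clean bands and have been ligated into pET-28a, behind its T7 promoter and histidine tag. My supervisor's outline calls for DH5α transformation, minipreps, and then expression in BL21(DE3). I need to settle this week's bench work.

Feedback-resistant trpE makes me pause, because such alleles can be impossible to recover in DH5α while the wild type clones normally. That happens with a constitutive promoter such as hsp60, which is active in E. coli. The cells are probably harmed by continuous, unregulated enzyme activity, and I would not trust rich medium or the lack of a partner subunit to save them. With that kind of shuttle construct, I would put the ligation straight into mycobacteria and verify it there.

My inserts, however, sit behind a T7 promoter, and DH5α has no T7 RNA polymerase. The genes will be essentially silent during cloning, so the outline stands.

I will transform DH5α, select on kanamycin, miniprep a few colonies per construct, and sequence each insert completely. Verified plasmids will go into BL21(DE3), where the lac repressor keeps expression low until I add IPTG to grown cultures. A small induction and a gel will tell me whether the proteins are soluble before I scale up.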